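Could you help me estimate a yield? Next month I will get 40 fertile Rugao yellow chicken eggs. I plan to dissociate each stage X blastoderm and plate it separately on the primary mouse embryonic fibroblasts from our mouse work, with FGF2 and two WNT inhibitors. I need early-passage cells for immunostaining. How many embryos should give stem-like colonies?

Switch your feeders to inactivated STO mouse fibroblasts. On primary fibroblasts, expect colonies from only about four of your 40 embryos, even with both inhibitors, because most cells differentiate. On STO, expect them from most or all. Why STO does better is unknown. Use avian knockout serum replacement medium with 2 µM IWR-1, 2.5 µM XAV-939 and 4 ng/mL FGF2, and stain early, as the cultures last about six passages. Use your primary batch only after it matches working STO feeders side by side on spare embryos.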